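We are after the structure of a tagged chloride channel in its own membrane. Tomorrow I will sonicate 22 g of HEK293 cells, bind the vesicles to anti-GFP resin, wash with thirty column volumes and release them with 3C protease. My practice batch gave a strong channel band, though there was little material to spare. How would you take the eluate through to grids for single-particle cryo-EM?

Put it through size exclusion first. Concentrate to 0.5 ml, spin at 10,000g for 2 minutes, and load a Superose 6 Increase 10/300 in cold elution buffer. Pool the void peak, around 8.5–9 ml, reduce it to about 30 µl and freeze immediately.

Even thoroughly washed vesicles can image badly, probably because protease and small cellular leftovers add background. These lag behind on the column, whereas a concentrator retains everything above its cutoff. Contrast and distribution can improve greatly. Evidence is limited, so also freeze some unfractionated eluate at equal vesicle concentration and compare.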